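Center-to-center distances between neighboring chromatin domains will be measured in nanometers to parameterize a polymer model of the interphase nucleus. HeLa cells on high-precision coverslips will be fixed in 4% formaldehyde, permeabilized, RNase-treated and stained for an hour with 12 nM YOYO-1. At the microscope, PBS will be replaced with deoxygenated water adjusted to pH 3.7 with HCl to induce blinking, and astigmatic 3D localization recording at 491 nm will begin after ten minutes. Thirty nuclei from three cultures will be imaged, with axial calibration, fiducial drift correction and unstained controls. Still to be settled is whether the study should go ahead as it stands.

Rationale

The measurement is useful only if domain spacing during recording represents spacing in the cell. Formaldehyde fixation, permeabilization and RNA removal can each alter fine structure, but these are familiar limits of fixed-cell work and can be declared with the model parameters. YOYO-1 lengthens DNA by intercalation, although 12 nM dye applied to crosslinked chromatin is unlikely to move whole domains appreciably. HeLa's abnormal karyotype limits generalization without invalidating distances in HeLa itself.

Optical error is similarly bounded. Imaging into an aqueous sample distorts the axial scale, which is a matter for the planned calibration, and water and PBS have nearly the same refractive index. Fiducials address stage drift, while unstained cells reveal background localizations. None of these, however, reports whether the specimen has changed size.

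That matters because the imaging medium is almost salt free. Water brought to pH 3.7 with HCl has an ionic strength near 0.2 mM, against roughly 160 mM for PBS, so the electrostatic screening length rises from under one nanometer to around twenty. A fixed, permeabilized nucleus remains a charged gel, with crosslinks mainly between proteins. Removing salt tends to swell such a gel, while acid protonates its proteins and destabilizes base pairing, which may counteract or complicate the swelling. The net change is hard to predict and need not be uniform. Ten minutes is ample for it to develop, and thirty nuclei would reproduce the same bias with reassuring precision. Any resulting scale error would pass directly into the model.

The full study should therefore wait for one paired pilot. A few nuclei should be imaged in three dimensions in PBS and again after the exchange, across the intended recording period, comparing nuclear dimensions and distances between recognizable internal chromatin features. If these agree within the model's tolerance, acquisition can proceed; otherwise, blinking must be obtained at near-physiological ionic strength. Distortion is a substantial risk rather than an established outcome, but it is likely enough to justify that delay.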